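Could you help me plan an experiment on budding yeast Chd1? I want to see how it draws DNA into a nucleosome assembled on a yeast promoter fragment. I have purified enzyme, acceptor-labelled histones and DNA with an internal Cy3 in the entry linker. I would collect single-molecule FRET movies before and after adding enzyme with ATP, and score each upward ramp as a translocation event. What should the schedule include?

Test whether your labelled substrate slides normally, and measure what Chd1 does to FRET without hydrolysis, before you score any ramps.

The reason comes from human CHD4 on single Widom 601 nucleosomes in vitro. There, an internal AF555 on the entering DNA, 9 bp outside the core, makes sliding less complete. Binding without ATP also produces a ramp about half the usual height, and ramps reset about as often as with ATP. Results differ among laboratories, and these effects aren't established for your enzyme, dye and sequence, so check your own system as follows.

1. Assemble matched promoter nucleosomes with and without Cy3. Remodel them side by side, run a native gel and detect both with the same stain. Reproducibly poorer sliding with Cy3 means that the label interferes.

2. Record FRET with Chd1 alone, with Chd1 plus the non-hydrolysable analogue AMP-PNP, and with Chd1 plus ATP. Do this even if the gel looks normal, because binding effects are a separate problem. Your planned movie before enzyme addition cannot reveal them.

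3. Compare the ramp heights. Credit hydrolysis with only the portion that exceeds the two controls.

4. Until those checks are complete, avoid interpreting sudden drops as motor reversals or using them to estimate distance travelled.

5. If the entry signal proves compromised, follow productive sliding with a dye on an exit end that has no linker. With CHD4, sliding lowers that signal and binding leaves it unchanged, whereas a dye at the end of a 9 bp linker still responds to binding. This reports DNA leaving the core, so it cannot replace your entry measurement.

If the Cy3 nucleosomes slide as well as their partners and the ramps require hydrolysis, go ahead and score them as Chd1-driven movement.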